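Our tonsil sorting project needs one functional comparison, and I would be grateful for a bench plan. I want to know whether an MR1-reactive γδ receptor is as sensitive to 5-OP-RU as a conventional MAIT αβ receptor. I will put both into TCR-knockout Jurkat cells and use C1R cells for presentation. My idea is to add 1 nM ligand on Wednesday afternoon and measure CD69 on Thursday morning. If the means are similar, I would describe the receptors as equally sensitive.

Do the stimulation and staining on the same day, with a range of doses. In Jurkat cells cocultured with C1R cells, MR1-reactive αβ and γδ receptors that differ about tenfold in early sensitivity can give equal CD69 after a night at 1 nM. The same dose separates them at 4 hours. Your Thursday reading would show whether each receptor responds, but similar means would not establish equal sensitivity.

1. After transduction, check surface CD3 and MR1 tetramer binding on both lines.
2. On Wednesday, coat wells with anti-CD3 (OKT3, 1:100) and leave them overnight at 4 °C. Wash them three times before use.
3. On Thursday morning, treat the C1R cells with 5-OP-RU in tenfold steps from 0.0001 to 1 nM.
4. Combine 100,000 T cells with 50,000 C1R cells per well, in triplicate for each dose. Include the TCR-knockout parent as a negative control.
5. At the same time, add 250,000 T cells per well to the anti-CD3 plate. This bypasses ligand recognition, so similar responses from the two lines exclude a general signalling defect.
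6. Harvest both plates at 4 hours. This timing matters most, so book the cytometer around it.
7. Wash the cells in PBS and stain for CD20, CD69 and CD3ε, each at 1:300, with a viability dye. Gate on live, single, CD20-negative cells to remove the C1R cells.
8. Plot CD69 mean fluorescence intensity against log dose, and choose a level that both curves cross while still rising.

Read off the dose each receptor needs to reach that level, and divide the γδ dose by the αβ dose. A ratio of five, for example, would mean that the γδ receptor needs five times as much ligand. Report this 4-hour ratio as your sensitivity comparison, with the anti-CD3 responses beside it.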